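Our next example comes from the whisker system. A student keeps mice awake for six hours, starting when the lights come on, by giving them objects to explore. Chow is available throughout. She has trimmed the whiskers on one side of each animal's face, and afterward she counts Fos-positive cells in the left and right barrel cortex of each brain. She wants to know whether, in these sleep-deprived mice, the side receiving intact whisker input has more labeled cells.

Now, when would this schedule make us worry about food? It would when we compare deprived mice with sleeping mice and credit the difference to sleep. Animals kept up for those hours can lose around 5% of their weight with chow right beside them, and they may eat as usual or more than twice as much. Laboratories get mixed results, so for that comparison you would check intake and time-matched weight yourself before choosing a fasted control or matched feeding.

But look at where her two numbers come from. They come from one brain. The hemispheres shared every meal, the same circulating hormones, and any weight loss. There is no difference in whole-body energy balance between them to mistake for an effect of whiskers, and she is making no claim about what sleep loss caused.

So she should carry on with the ordinary paired analysis. She counts matched sections blind to side, remembers that whiskers project to the opposite hemisphere, and takes one difference per mouse. Then she reports the mean difference and its confidence interval. She needs no extra feeding groups.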